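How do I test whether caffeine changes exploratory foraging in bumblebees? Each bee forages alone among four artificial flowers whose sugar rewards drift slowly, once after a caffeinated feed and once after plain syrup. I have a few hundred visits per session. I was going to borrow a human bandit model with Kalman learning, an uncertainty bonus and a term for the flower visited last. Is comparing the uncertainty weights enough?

It may not be. If bees favour flowers from several visits ago regardless of sugar, your model will mistake that loyalty for avoidance of uncertain flowers. A treatment that reduces loyalty could then mask reduced exploration.

Give each flower a trace H that begins the session at zero. After each visit, move the visited flower's trace a fraction α towards 1 and all the others the same fraction towards 0. Predict the next visit with P(i) ∝ exp[β(μ_i + φU_i + ρH_i)], where μ is your Kalman reward estimate. Fit hierarchical caffeine shifts on β, φ, ρ and logit α. The last two absorb changes in loyalty's strength and duration, leaving φ to measure directed exploration.

For U, try the number of different flowers visited since flower i, using 3 for unvisited ones. This can match or beat Kalman uncertainty, but I would not assume so in bees. Cross-validate both bonuses with both history terms in each condition. Also simulate changes in ρ or α alone and make sure φ stays put. If α is near 1 under both feeds, your last-flower term suffices.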